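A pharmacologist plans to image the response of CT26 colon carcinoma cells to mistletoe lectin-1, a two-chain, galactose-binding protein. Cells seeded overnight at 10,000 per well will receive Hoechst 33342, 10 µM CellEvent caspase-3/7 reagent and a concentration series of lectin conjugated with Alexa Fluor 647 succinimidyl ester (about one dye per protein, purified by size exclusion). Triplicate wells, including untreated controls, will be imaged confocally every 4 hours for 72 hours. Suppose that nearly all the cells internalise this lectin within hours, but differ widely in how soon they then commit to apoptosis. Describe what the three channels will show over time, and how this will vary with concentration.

I first wonder whether the labelled lectin still behaves like the native protein. Succinimidyl ester labelling works well on antibodies because they have many amines away from their binding sites. This lectin is smaller, but at about one dye per molecule, spread among its available amines, most molecules should keep their function. Changing the overall pattern would take preferential labelling of an essential site, whereas a modest shift in potency is the likelier worst case.

The caspase reagent relies on cells being able to generate a signal, and this lectin stops protein synthesis. That would trouble an expressed reporter, but CellEvent is a synthetic substrate cleaved by caspases already present as precursors, so I see no obstacle.

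I also think about Hoechst, which is usually a short-term stain and can slow growth or kill cells with prolonged exposure and illumination. To obscure the response, it would have to cause substantial death on its own. With a low concentration and only about nineteen imaging rounds, I expect a modest background, which the stained, untreated wells will reveal.

I therefore expect the far-red lectin signal to appear first, at the cell surface and then in intracellular puncta in nearly all cells within the first few frames. It will be brighter at higher concentrations and may be hard to see at the lowest. Green nuclei will appear after a lag, cell by cell, so that lectin-filled neighbours turn positive many hours apart and the apoptotic fraction climbs gradually, long after uptake is widespread. Hoechst will show all nuclei initially, then condensation and fragmentation in dying cells, with counts levelling off or falling as cells detach. Higher concentrations should bring an earlier, steeper green rise and a larger apoptotic fraction, up to a plateau. Untreated cells should lack far-red signal and grow towards confluence, with little green apart from some late death from crowding.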